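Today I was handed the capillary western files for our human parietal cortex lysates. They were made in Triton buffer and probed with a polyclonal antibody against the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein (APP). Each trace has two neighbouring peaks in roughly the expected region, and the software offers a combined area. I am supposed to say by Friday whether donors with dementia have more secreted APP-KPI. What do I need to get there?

A quick combined area could count the wrong protein and mislabel it as secreted. On cortex blots, anti-KPI can detect a band near 100 kDa, possibly immature APP or APLP2, that sAPPα and sAPPβ antibodies miss. Capillary sizing differs, so I will run those cleavage-specific antibodies alongside and integrate only the upper KPI peak, once it matches their upper signals. Even that peak may contain full-length APP, which Triton extracts. I will call it pooled APP-KPI and answer the secretion question from the upper cleavage-specific peaks.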